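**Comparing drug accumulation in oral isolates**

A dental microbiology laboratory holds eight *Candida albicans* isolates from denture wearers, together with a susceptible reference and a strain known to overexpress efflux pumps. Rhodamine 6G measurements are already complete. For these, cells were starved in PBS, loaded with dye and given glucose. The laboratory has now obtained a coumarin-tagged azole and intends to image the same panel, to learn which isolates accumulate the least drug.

Fluorescence in a washed cell reflects the probe that entered and stayed, and different probes need different conditions. Rhodamine loads into starved cells, but a coumarin-tagged azole can leave even susceptible cells dark in PBS, with or without glucose. Reusing the rhodamine procedure can therefore make every isolate look resistant. Load the azole in rich growth medium instead. Visible accumulation probably depends on growth, when cells need the ergosterol synthesis that azoles inhibit.

1. Dilute overnight cultures, including both controls, 1:50 into YPAD. Shake for two hours at 30 °C.
2. Add probe directly to each culture, initially at 1 µM for two hours. Reserve PBS for the final washes and mounting.
3. Choose the lowest dose that clearly labels the susceptible reference. A 10 µM dose stains sooner but can saturate by two hours.
4. Run a time course, ideally beside a less potent enantiomer. The probe is an active drug, and long exposure can increase its own uptake, probably by permeabilizing membranes. Compare isolates before the two curves separate, and prefer the weaker probe for localization beyond two hours.
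5. For each image, subtract mean background from mean cell intensity. Average across independent experiments.

Interpret a dark isolate only when the susceptible reference is labeled in the same run, typically in an endoplasmic reticulum pattern. Confirm efflux from the separate rhodamine assay, looking for signal loss after glucose addition. Measure minimum inhibitory concentrations too, since brightness does not reliably predict them. Keep comparisons within a species, because baseline uptake and localization vary.

The evidence on media is narrow and qualitative, and both growth dependence and membrane damage are inferred. With another fluorophore or species, first test both controls in PBS, PBS with 2% glucose, and YPAD. Cells that look dark in buffer may still take up amounts that a radiotracer could detect.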